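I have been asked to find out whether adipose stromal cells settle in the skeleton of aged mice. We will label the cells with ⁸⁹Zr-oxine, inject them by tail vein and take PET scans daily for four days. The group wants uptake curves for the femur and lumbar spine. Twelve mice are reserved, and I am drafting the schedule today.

Cells that die will shed zirconium, which circulates and lodges in bone, mimicking homing. A killed-cell control would only show me the problem. To get the loose metal excreted, I will give deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily through the final scan. Starting early matters because deposited zirconium is hard to remove. Some mice will go without the drug so I can estimate the removable background. Live cells appear to keep their label, but evidence is limited, so I will compare retention in deferoxamine and buffer.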